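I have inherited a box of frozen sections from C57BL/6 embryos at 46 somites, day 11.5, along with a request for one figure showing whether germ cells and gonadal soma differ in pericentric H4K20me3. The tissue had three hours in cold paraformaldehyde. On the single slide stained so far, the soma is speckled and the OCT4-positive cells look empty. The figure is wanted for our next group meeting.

Those empty nuclei may be misleading me. At this stage, standard fixation can hide a mark that is merely reduced in germ cells, even with perfect staining next door. I am tempted to try retrieval, but further fixation is what keeps the signal. My next slides will get 4% paraformaldehyde for 30 minutes at 37 °C before blocking. I will also request fresh gonads for drying-down spreads. Unless both come out negative, my caption will not claim loss. I anticipate weaker but visible H4K20me3.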